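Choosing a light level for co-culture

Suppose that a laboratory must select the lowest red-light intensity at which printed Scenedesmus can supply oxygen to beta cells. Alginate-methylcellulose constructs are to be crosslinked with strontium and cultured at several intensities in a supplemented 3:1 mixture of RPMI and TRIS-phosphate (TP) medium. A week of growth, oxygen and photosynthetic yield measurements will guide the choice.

Running this comparison with direct transfer would blame the lighting for a handling failure. Scenedesmus passed straight from strontium into the RPMI mixture appears normal initially, but does not grow, and its photosynthetic yield becomes undetectable within four days.

An intervening soak in the algae's own medium prevents the loss. Its duration matters, since a quick rinse retains only about one fifth of normal yield. Immediately after crosslinking, therefore, immerse every construct in TP for five minutes. Then exchange the TP for co-culture medium and assign the constructs to their light levels.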